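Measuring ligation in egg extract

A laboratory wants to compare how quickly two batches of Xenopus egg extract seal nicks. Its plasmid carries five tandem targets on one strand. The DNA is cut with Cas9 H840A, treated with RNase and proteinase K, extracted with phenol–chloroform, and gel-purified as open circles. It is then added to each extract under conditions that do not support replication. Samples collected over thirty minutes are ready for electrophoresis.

Tandem Cas9 targets are a concern when the nickase accompanies the plasmid into a replication reaction. They increase fork collapse but can suppress the repair synthesis that follows, probably because Cas9 remains on the DNA. Such an experiment calls for a single target or for enzyme-free nicks protected by Tet repressor.

Here, Cas9 was digested and extracted before the DNA met the extract. The substrate is a bare nicked circle, and its resealing is the very process of interest. The ordinary ligation assay is appropriate.

1. Make sure that every sample has been stopped in SDS and EDTA. Treat with RNase and then proteinase K to remove material contributed by the extract.
2. Load equal amounts on an agarose gel containing ethidium bromide, which separates covalently closed circles from nicked ones. Include the nicked input and untreated plasmid as markers.
3. Image the gel without saturating the bands, and subtract the local background. Use known amounts of each form to correct for their different uptake of stain.
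4. For each lane, divide the closed-circle signal by the sum of the closed-circle and nicked-circle signals. Confirm that this fraction is near zero in the input.
5. Check that total plasmid signal stays roughly constant, since selective degradation of nicked DNA would inflate the closed fraction.
6. Plot the closed fraction against time, and estimate when each batch reaches half of its plateau. If closure is nearly finished by the first sample, repeat with earlier sampling.
7. Repeat in independent reactions with the same DNA preparation, and compare both the half-times and the plateaus.

A circle counts as closed only when its last nick is sealed, so report the result as the rate of whole-plasmid closure. A consistently slower batch can be read as having less nick-sealing activity under these conditions. The plasmid needs no redesign.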